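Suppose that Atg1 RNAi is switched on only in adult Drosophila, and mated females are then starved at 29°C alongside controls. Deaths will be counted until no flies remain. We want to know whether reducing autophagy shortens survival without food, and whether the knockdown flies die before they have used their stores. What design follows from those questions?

Begin with an energy balance. A fly starts with reserves R, spends them at an average net rate r and dies with an amount L left. Her survival time is

T = (R − L) / r.

T also depends on the medium. For one laboratory genotype at least, females at 29°C die earlier on phosphate-buffered saline (PBS) medium than on mineral agar, where T reaches about ten days at most. Three things follow.

First, a genotype comparison requires a shared medium.

Second, the customary PBS can shorten the period available for sampling. Use 2% agar with the published holidic diet's ions, trace metals and acetic acid buffer (10 kcal per litre of medium), and none of its other ingredients. For a different background, check the gain by dividing one batch between the two media, both at 2% agar.

Third, a small T could reflect small R, large r or large L, on either medium. Survival alone cannot distinguish them.

We therefore starve all genotypes on mineral agar, count deaths twice daily, and estimate R and L from triglyceride and glycogen in fed and dying flies.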